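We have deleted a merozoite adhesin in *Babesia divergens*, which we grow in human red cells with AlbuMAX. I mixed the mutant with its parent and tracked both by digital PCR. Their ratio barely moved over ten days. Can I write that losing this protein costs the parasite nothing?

Your mutant has only been tested in AlbuMAX. In *P. falciparum*, that supplement can conceal a ligand knockout's large disadvantage in serum. Whether *Babesia* behaves likewise needs checking directly.

Acclimate each line separately to AlbuMAX medium and to compatible human serum medium for at least two replication cycles. Start parallel, replicated 1:1 competitions with matched red cells, and sample daily. Fit ln(mutant/parent) against days, take the negative slope as the daily cost, and test whether slopes differ between supplements. Restrict your conclusion to the media you tried.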